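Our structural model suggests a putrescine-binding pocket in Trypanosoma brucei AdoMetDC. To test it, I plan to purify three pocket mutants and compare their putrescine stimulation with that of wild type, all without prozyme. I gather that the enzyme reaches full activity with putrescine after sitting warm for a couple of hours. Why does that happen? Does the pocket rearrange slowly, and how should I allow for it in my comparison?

The cause has not been settled. What is reported is that 2 h at 37°C yields full activity with putrescine and leaves activity without it where it was. Slow activation is one candidate. Another is that warmth and putrescine produce more functional enzyme, perhaps through maturation of residual proenzyme. Your design should hold up under either, because an immediate assay risks understating the response you want to compare.

1. Put each protein at 20–40 µM in 50 mM HEPES pH 7.2 containing 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40.

2. Make paired samples with zero and 4 mM putrescine, and give both 2 h at 37°C.

3. Initiate short reactions with substrate well below each protein's Km. High substrate could obscure the change in efficiency.

4. Calculate the ratio within each pair. Wild type should show roughly a 20-fold effect of putrescine. Examine the absolute rates too, since a nearly dead mutant says little about the pocket.

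5. Repeat with a brief warm-up and with a longer incubation, such as 3 h. A mutant might still be gaining activity at 2 h, and you could mistake that for a weak response. If its basal rate sinks, use a shorter time so that the loss does not enlarge its ratio. Discount any gain common to both arms.

6. Consider running samples from before and after incubation on an SDS gel. Conversion of proenzyme into its processed subunits would support a role for maturation, though it would not exclude slow activation.

Describe the incubation in your methods without assigning it a mechanism. Select for direct binding measurements the mutants that retain basal activity but remain poorly stimulated once their rates have leveled off.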